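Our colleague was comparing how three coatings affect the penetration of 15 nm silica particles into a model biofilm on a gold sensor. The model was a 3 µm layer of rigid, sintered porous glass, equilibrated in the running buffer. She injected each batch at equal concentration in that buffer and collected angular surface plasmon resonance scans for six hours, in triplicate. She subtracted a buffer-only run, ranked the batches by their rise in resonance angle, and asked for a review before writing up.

An angle ranking becomes misleading when the layer itself changes during exposure. A living biofilm can loosen near the gold, lowering the local refractive index for hours and hiding the increase caused by arriving particles. In that case, reflectivity at the dip minimum is the better early guide.

Her layer, however, is sintered glass that has already equilibrated in the buffer. It has no cells or soft matrix to loosen, so that opposing contribution is absent. Particles entering the bottom few hundred nanometres replace buffer with material of higher refractive index, and the angle rises accordingly. Her choice of readout is right.

She should keep calculating Δθ = θ(t) − θ(injection), subtracting the buffer run's change to remove drift, and comparing the size and speed of the rise. Because the particles match in size, core material and concentration, a larger shift reasonably indicates more material near the base. Batches whose differences lie within the replicate spread should be reported as unresolved. She can write up the ranking as planned.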